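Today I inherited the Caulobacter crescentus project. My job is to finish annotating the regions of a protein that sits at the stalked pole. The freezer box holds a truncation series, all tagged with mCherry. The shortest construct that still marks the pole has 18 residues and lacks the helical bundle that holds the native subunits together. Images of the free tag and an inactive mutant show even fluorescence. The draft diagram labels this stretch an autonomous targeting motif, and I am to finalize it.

First I need to put those residues on monomeric superfolder GFP, with arginine at 206, beside two dimerizing versions, one with alanine at 206 and one with N149Y. That will tell me whether pairing matters. If mCherry sticks weakly to itself, it could be replacing the bundle, and both inherited controls would look just as clean. The evidence for this is slim and I cannot assume it carries over to Caulobacter, so I will check directly.

I will retain the linker and tagged end, run each tag alone, and confirm that the full-length protein localizes with the monomeric tag. Since association rises with concentration, I need blots showing intact fusions at comparable levels. Then I will count cells with polar foci over all fluorescent cells, about 100 from each of three cultures.

The label stays if the monomeric fusion localizes. If only the dimerizing pair does, and free tags are diffuse, it becomes "sufficient when dimerized", and I will attempt a leucine zipper rescue. If only mCherry works, I will record tag dependence of unknown cause.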